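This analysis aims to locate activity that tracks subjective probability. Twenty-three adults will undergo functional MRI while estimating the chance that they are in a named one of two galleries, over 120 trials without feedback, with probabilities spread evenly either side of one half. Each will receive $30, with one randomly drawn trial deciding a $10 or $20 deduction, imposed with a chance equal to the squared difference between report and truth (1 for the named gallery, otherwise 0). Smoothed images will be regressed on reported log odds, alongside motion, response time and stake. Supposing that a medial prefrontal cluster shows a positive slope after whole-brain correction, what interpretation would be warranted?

Consider what your volunteer experiences on each trial. She sees the evidence, forms a belief, reports it and waits, knowing that money is at stake. Since medial prefrontal cortex responds to expected value, she might be registering better earnings whenever the named gallery seems likelier.

Your payment rule gives her no reason to. If she honestly reports probability p, her chance of a deduction is p(1 − p), which is 0.25 at one half and 0.09 at both 0.1 and 0.9. Expected earnings therefore rise with certainty in either direction, whereas log odds are signed. With probabilities spread evenly around one half, the two are essentially uncorrelated. Her reports would have to be markedly lopsided for reward or confidence to produce a linear slope, and nothing here suggests that. Stake is already modelled, and without feedback she experiences no wins or losses between trials.

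You would be warranted in concluding that activity in this cluster increases with the reported subjective probability of the named gallery, and that expected payment is an unlikely explanation. This is a correlate of her judgement, and does not by itself show that the region computes the probability.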